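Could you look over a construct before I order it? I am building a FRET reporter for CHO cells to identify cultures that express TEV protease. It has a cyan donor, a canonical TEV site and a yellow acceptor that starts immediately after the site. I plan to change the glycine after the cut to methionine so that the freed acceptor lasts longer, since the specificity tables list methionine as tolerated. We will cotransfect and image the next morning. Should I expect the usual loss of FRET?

Keep the glycine, and insert a charged spacer of about ten residues, such as a FLAG epitope, between the site and the acceptor. A folded domain so close probably obstructs the protease, and more than half of the reporter can survive the night uncut. With cleavage that slow, methionine at P1′, the position after the cut, can nearly abolish your signal change, even though it works in vitro. The spacer can give almost complete cleavage while also preserving the freed acceptor.

Build the glycine reporter with and without the spacer, and titrate the protease plasmid. Measure FRET efficiency E in single cells, correcting for bleed-through and direct acceptor excitation. Calculate R = E(with protease)/E(without protease), and take 1 − R as the approximate cleaved fraction. Compare the designs at one subsaturating dose, because saturation hides differences.

Accept the construct when a modest dose gives R near zero, little scatter and a calibrated donor-to-acceptor ratio near one. This advice rests on limited evidence from HeLa cells, so let your CHO titration decide.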